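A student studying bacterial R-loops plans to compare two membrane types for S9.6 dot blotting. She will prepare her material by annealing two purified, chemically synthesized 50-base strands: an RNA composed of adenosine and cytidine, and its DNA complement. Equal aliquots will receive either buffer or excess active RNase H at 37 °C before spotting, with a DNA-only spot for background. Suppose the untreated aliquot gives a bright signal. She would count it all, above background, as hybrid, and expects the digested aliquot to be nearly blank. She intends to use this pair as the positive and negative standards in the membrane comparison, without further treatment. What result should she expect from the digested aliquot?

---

What could keep the digested spot bright? My first thought is double-stranded RNA. S9.6 can bind it, and RNase H leaves it intact. Can this RNA form any? It contains only adenosine and cytidine, which do not make ordinary base pairs with each other. It has no guanosine or uridine to build a stem. So I can dismiss that risk.

Could another RNA be present? The strands are chemically synthesized and purified. There is no cellular RNA, and no polymerase to make antisense byproducts. Any unannealed RNA would remain single stranded, which S9.6 binds poorly.

Might the hybrid resist digestion? I see no reason for it. A 50-base duplex of ordinary RNA and DNA is a good substrate, and the enzyme is active and in excess. Cleavage leaves short RNA pieces. At 37 °C these should mostly fall off the DNA, leaving too little duplex for much antibody binding.

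What about the released DNA? It consists of guanine and thymine, so it could fold into a quadruplex if it has suitable guanine runs. But that is not a hybrid, and I would not expect strong recognition. Her DNA-only spot already measures whatever that strand contributes.

Could the membranes retain short strands differently? Yes, but that is part of what she wants to compare. It would not create hybrid in the digested sample.

She should expect the digested aliquot to be nearly blank, at about the DNA-only background. I am quite confident of this. The untreated signal above background can reasonably be counted as hybrid, and she can use the pair as planned without further treatment.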